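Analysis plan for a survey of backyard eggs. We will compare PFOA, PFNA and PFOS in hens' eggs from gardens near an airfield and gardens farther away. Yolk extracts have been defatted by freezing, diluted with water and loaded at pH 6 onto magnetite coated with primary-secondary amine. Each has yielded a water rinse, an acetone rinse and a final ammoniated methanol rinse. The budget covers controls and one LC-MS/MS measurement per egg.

The acetone rinse will be the analytical sample, shipped in fluoropolymer-free polypropylene. Unlike a weak anion-exchange cartridge, this sorbent gives up long-chain PFAS to acetone within about half a minute, with no base required. The final rinse probably contains only leftovers, and measuring it could make contaminated gardens look clean.

Support for this choice comes from milk and one laboratory's particles. We will therefore first measure all three fractions from blanks and spiked control yolk, adding labelled standards after elution so that losses stay visible. All survey fractions will be stored until that check is complete.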